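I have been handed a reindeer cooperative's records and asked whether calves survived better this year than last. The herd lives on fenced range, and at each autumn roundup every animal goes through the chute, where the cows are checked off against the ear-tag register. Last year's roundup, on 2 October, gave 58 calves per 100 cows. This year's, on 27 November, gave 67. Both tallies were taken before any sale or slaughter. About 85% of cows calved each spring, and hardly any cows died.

The roundups are eight weeks apart, so I should ask whether the date could have changed which animals were counted. In a field survey it could. Mothers may join the conspicuous groups later than other cows, so the observed ratio can climb through autumn while calves are dying. With that kind of data, I would need a date slope and its uncertainty before comparing years.

Here, though, every animal went through the chute. No mothers were out of sight in October, waiting to be found in November. These ratios describe the whole herd, and adjusting them for visibility would only introduce error.

I can simply divide each ratio by the proportion of cows that calved, since cow losses were negligible. Survival to roundup was 0.58/0.85, or about 68%, last year and 0.67/0.85, or about 79%, this year.

This year's calves also had eight more weeks in which to die, so their survival to 2 October must have been at least that high. I will report that survival improved, giving the date beside each figure.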